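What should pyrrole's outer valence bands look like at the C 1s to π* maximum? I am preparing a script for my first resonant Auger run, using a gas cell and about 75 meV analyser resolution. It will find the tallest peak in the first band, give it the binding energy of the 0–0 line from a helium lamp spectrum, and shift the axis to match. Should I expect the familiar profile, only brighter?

Your script could label a vibrationally excited peak as 0–0, making every calibrated kinetic energy too high. Expect the first band's origin to become unidentifiable on this resonance, while the second band changes much less.

Take spectra on resonance and several eV below, with the same slits and pass energy. Overlay them in binding energy using calibrated photon energies, without aligning peaks. Keep 0–0 wherever you can still identify it. Elsewhere, try the second band's prominent peak at 9.2 eV, and point your script at it if it remains measurable and stays put.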